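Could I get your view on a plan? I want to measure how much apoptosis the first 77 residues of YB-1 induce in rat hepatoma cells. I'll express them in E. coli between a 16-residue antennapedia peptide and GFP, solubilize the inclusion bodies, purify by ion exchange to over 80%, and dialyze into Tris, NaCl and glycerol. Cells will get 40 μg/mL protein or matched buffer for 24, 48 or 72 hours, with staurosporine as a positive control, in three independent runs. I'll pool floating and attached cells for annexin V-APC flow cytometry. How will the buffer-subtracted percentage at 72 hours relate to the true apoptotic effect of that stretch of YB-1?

The fusion is roughly 38 kDa, so 40 μg/mL is about 1 μM. Buffer subtraction leaves in everything that the preparation contributes, including the antennapedia peptide, GFP and up to 8 μg/mL of bacterial protein, plus any endotoxin. To distort the result, these would have to cause a sizeable share of the excess death. Antennapedia generally damages membranes at concentrations around tenfold higher or more, GFP is well tolerated, and endotoxin alone is usually a poor killer of hepatoma cells unless they are sensitized. Their contribution is therefore likely to be small, although buffer cannot demonstrate that.

Along the way to its target, some protein may precipitate during dialysis, some may be cleaved in the medium, and much of what enters cells will stay in endosomes. This stretch of YB-1 is largely disordered and has little need to refold, but its GFP partner can aggregate, so concentration should be measured after clearing the dialysate. The remaining losses set the delivered dose, which makes the result specific to this exposure.

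Responding cells then expose phosphatidylserine, detach, become leaky and eventually fragment. Pooling recovers the detached cells, and APC is spectrally well separated from GFP. Leaky cells still bind annexin, but fully fragmented cells fall outside the gate while survivors keep dividing. This would matter greatly if most death occurred on the first day, which the earlier samples would reveal. With gradually accumulating death, the undercount should be modest.

The buffer-subtracted percentage should therefore be a reasonable approximation of the apoptosis that the fragment produces at this dose at 72 hours, with little inflation from the carrier or contaminants. It is a snapshot and should not be read as cumulative killing. Identically prepared antennapedia-GFP would confirm the attribution, and will most likely read close to buffer.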